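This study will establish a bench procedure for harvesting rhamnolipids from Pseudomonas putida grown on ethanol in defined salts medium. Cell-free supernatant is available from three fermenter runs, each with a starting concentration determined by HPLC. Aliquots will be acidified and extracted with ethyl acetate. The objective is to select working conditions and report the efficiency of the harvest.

The primary endpoint will be organic recovery, O/S, where O and S are the rhamnolipid masses in the solvent and starting aliquot, each calculated as HPLC concentration times measured volume. Aqueous depletion will not determine the choice, because product held in an interphase counts as removed although it is never collected. That layer can grow on either side of the best pH. We provisionally expect an optimum near 3, but it is poorly defined, so triplicates will be extracted at pH 2, 3, 4 and 5. We will adopt the value giving the greatest recovery and thinnest interphase.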